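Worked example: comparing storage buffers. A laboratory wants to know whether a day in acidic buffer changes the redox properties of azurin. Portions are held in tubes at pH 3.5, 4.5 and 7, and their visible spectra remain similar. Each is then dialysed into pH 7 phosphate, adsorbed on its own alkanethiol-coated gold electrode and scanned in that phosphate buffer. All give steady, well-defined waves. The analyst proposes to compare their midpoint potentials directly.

The order of operations is what an electrochemist notices here, because the acid was removed before the protein touched the gold.

That order matters because acid and a surface together can do damage that neither does alone. A protein that remains folded in acidic solution may be irreversibly inactivated when it meets the same pH on an electrode, probably through a structural change in the adsorbed state. Experiments that acidify a film therefore need fresh films and recovery checks to establish the usable range for that protein and surface.

In this example, no film is ever acidified. Every electrode stays at pH 7, where the waves are steady, so there is no acid limit on gold to establish and the proposed comparison is sound.

Subtract the baseline from each voltammogram and calculate Em = (Epa + Epc)/2 from the anodic and cathodic peak potentials. Compare each treated portion with the one stored at pH 7, judging differences against the scatter among replicate films. Agreement means that storage caused no detectable lasting shift in the electroactive protein's midpoint.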